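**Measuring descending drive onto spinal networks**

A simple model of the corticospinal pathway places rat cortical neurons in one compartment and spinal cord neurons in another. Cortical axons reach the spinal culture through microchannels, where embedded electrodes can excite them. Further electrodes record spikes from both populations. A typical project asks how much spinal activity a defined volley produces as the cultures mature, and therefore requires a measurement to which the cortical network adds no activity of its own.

The decisive choice is how to quiet the cortex. Each volley also runs backward and can ignite cortical bursts. These depend on excitatory synapses, whereas the forward volley depends on sodium channels. Glutamate receptor antagonists can therefore remove the bursts and preserve the volley.

Tetrodotoxin, the customary silencer, threatens both. Even with flow directed against it, it may wipe out the great majority of evoked responses, most likely by penetrating the microchannels. The failure is easily missed because spontaneous firing downstream continues. Reserve it for studies of that spontaneous firing.

Begin by recording untreated spontaneous and evoked activity. A reasonable stimulus series consists of 200 biphasic pulses at 3-second intervals, with an amplitude of ±800 mV and phases of 260 µs. Then bring the cortical compartment to 50 µM CPP and 50 µM CNQX, covering NMDA and AMPA/kainate receptors respectively.

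Protect the spinal synapses by keeping their medium about 2 mm higher. The pressure equals density × gravity × height difference, or about 10 Pa per millimeter, whatever the well's shape. Disregard the initial 20 minutes, and control for handling with a drug-free medium exchange.

Deliver the series again and count spikes on each electrode in both compartments within 10–300 ms of each pulse. Success means losing the cortical response while retaining the spinal one. A declining spinal response should prompt a search for escaped antagonist. Examine cortical traces as well, since intrinsic and directly evoked antidromic spikes can remain.

Downstream dynamics may change modestly, with earlier response peaks and more frequent, weaker large bursts. Treat large and small spontaneous bursts as separate classes. Because the counting window includes recurrent activity, evidence of a monosynaptic connection requires early, time-locked spikes that spinal receptor blockade eliminates.

Experience with this procedure comes from hippocampal cultures in a single device design, and nonglutamatergic activity may escape it. Repeat the two-compartment check at every culture age.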